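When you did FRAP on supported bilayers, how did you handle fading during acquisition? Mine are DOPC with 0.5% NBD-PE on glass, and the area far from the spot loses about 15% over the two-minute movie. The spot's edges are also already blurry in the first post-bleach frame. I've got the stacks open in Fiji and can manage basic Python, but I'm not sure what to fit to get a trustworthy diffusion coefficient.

I haven't run these myself, but 15% fading is correctable with your distant region. The blur matters more: lipid has already diffused during the bleach, so a sharp-disc Soumpasis fit using the nominal radius underestimates D. I'd fit the spreading profile instead.

1. Subtract the camera dark level, then divide each frame by its mean in a reference region at least five spot radii away.
2. Divide by the averaged, similarly corrected pre-bleach image to remove uneven illumination. Work in 32-bit.
3. Radially average around the spot centre, with distances in micrometres.
4. Use scipy's curve_fit on each frame with I(r) = 1 - A*exp(-r²/w²). Skip early flat-bottomed profiles and late ones lost in noise.
5. Plot w² against the real timestamps. The slope is 4D, and the initial blur only changes the intercept.

Expect roughly 1 to 4 µm²/s at room temperature, with nearly complete recovery. A curved plot or persistent dip suggests immobile material, such as unfused vesicles, so add a fixed-width component. If the profiles never look Gaussian, use the Hankel transform method of Jönsson and colleagues, which doesn't assume that shape.

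Next time, take ten pre-bleach frames, keep the bleach under a tenth of the recovery half-time, and shutter between frames. Average about five spots on each of three bilayers.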